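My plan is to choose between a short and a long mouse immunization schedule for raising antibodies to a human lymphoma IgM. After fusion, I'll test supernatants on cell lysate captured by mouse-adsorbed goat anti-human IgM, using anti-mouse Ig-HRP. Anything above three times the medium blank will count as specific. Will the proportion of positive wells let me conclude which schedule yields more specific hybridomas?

No, the proposed count cannot support that conclusion. IgM-secreting clones read positive in this assay whether or not they bind the antigen, and adsorbing the capture serum does not prevent it. A schedule that yields more IgM secretors could win without producing any more binders.

Before the fusions, run irrelevant mouse IgM and IgG through the full procedure at concentrations typical of supernatants, both with and without lysate. If the IgM reads positive, screen both groups additionally with protein G-HRP, on F(ab')2 capture so that the detector does not bind the goat coat. Retain anti-mouse Ig detection, whose better subclass coverage matters if the schedules favor different subclasses. Isotype every hit, including those absent from the protein G plates, and retest each without lysate.

The claim also needs narrowing. Protein G removes true IgM binders along with the false hits, so the revised screen measures IgG yield. Put the lysate-dependent IgG clones through specificity testing, and compare the schedules on confirmed specific IgG clones per mouse.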